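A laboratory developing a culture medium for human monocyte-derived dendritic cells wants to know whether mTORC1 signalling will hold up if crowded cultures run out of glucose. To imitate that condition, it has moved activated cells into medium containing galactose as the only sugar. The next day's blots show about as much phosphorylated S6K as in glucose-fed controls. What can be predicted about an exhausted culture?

Work backwards from the band.

1. S6K phosphorylation reports mTORC1, which AMPK inhibits when energy runs short.
2. Energy comes from two sources, so total ATP supply = glycolytic ATP + respiratory ATP.
3. Galactose shrinks the first term, but the second can grow. In activated mouse dendritic cells it does, as nitric oxide stops blocking respiration.
4. If the sum remains adequate, AMPK stays off and the band persists.

An unchanged band thus fits both glucose independence and successful compensation. An exhausted culture contains no galactose, so the informative test is to reduce glucose and put nothing in its place.

Activate for 8 hours in normal medium, wash, and culture for about 20 hours in 10, 5, 2 or 0 mM glucose with dialysed serum. Include 20 nM rapamycin to mark full inhibition. Falling pS6K with rising pACC, an AMPK readout, in viable cells reveals the dependence.

The evidence for this pattern is qualitative and comes from mouse cultures. Human cells make much less nitric oxide, so check pACC in galactose before assuming that they compensate.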